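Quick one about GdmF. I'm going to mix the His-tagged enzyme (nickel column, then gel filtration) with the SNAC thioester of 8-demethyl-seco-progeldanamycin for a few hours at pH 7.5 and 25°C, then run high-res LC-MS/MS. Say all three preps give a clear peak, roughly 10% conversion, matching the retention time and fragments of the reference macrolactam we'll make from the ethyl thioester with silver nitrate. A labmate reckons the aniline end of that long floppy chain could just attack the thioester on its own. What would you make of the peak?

I'd take the peak as the macrolactam, made by GdmF. Accurate mass, matching retention time and matching fragments support the identity, and getting it from three purified preps makes a one-off artefact unlikely.

Your labmate's reaction is possible on paper, but it should be far too slow to give 10%. An aniline is a weak nucleophile, and a SNAC ester is an ordinary alkyl thioester that is fairly stable for hours at pH 7.5 and 25°C. Tethering the two helps little when they sit at opposite ends of a floppy chain that must close a 19-membered ring. The ends seldom meet in the right geometry, and whatever thioester does react unaided is more likely to hydrolyse to the open-chain acid. Your reference synthesis needs silver to activate the thioester for this very closure, and your assay has no comparable chemical activator.

A no-enzyme vial run alongside will document the background for the figure, and I'd expect a trace at most. Your result would mean that GdmF accepts the 8-demethyl SNAC substrate and cyclises it, with modest conversion.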